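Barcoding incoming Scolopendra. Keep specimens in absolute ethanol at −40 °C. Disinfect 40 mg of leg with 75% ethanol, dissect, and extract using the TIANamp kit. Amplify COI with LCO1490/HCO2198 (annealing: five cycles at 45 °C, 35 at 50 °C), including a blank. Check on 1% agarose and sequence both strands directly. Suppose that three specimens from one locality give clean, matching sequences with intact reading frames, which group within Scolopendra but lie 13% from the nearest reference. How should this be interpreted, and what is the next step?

Before interpreting the distance, consider whether your sequences and the references represent the same kind of DNA. Permissive annealing lets these primers amplify prey, microbes or handling contaminants, and a blank would miss DNA carried on the specimen. However, a contaminant would have to outcompete abundant mitochondrial DNA in cleaned leg tissue three times, give unmixed traces and still group within Scolopendra. That is very unlikely. Carryover from another centipede is also unlikely with a clean blank, unless you have handled this same lineage before.

A nuclear copy of COI could also inflate the distance from mitochondrial references, and that error could repeat across relatives. But a copy old enough to explain much of 13% would often show stops or frameshifts, or coamplify with the mitochondrial gene to give double peaks. Your clean, intact sequences make this a minor possibility.

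The comparison is less even in geography and coverage. Your animals represent one population, while the nearest reference may come from far away, and their own species may never have been barcoded. Scolopendra can have deep COI divergence within named species, so 13% can fit either a separate species or a distant population. Agreement among three neighbours says little about variation across the species' range. Ordinary sequencing error cannot supply the roughly 85 differences involved in a full barcode.

Treat these as authentic barcodes of a Scolopendra lineage with no close match in the database searched. It may be a distinct species, but you should neither assign the nearest name nor declare it new on this evidence. Keep the vouchers as Scolopendra sp. and next compare their morphology with regional keys and descriptions, including species lacking barcodes. If they remain unmatched, add 16S, a nuclear marker such as 28S, and specimens from other localities to test species status.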